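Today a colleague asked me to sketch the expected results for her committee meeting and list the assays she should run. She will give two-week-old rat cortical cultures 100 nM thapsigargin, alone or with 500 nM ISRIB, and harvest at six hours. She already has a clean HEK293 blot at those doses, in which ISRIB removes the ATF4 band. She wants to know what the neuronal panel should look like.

It is tempting to copy her HEK293 panel, but I should draw the ISRIB lane nearly as dark as thapsigargin alone. In cortical neurons at these doses, the drug tends to spare ATF4 while recovering part of the lost protein synthesis. The faint band belongs in an extra lane with thapsigargin and 2 µM GSK2606414, since PERK inhibition does suppress neuronal ATF4.

She will therefore need other evidence that ISRIB acted. I'll list a 30-minute, methionine-free pulse of 50 µM homopropargylglycine at hour five, read by click chemistry in single neurons against a cycloheximide control. I'll add ATF4 and MAP2 staining, where I expect ISRIB to dim the non-neuronal nuclei and leave neuronal ones bright. Repeating the HEK293 treatment alongside will vouch for that day's stock.

She should plot (stressed − stressed with drug)/(stressed − vehicle) for each output. I'll mark my sketch as provisional, because not every lab sees this separation, and those paired values will show whether her cultures do.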